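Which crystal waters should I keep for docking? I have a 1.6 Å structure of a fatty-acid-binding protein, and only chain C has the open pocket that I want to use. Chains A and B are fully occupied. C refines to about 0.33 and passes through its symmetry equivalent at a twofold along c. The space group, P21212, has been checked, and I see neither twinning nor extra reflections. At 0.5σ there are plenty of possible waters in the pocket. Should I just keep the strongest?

Keeping the strongest peaks could give you a receptor whose "waters" are really atoms of C's symmetry mate, with misassigned side chains around them. Untangle the two densities first.

Make a temporary threefold supercell along a direction that permits clash-free packing, say a, with sites holding C, its mate and a vacancy. Verify that your symmetry operators still apply. Use three translated sets of A and B and a single C, all at full occupancy, and reindex to (3h, k, l).

Above all, complete the free-R column for the unmeasured reflections too, without changing existing flags. That makes REFMAC5 supply calculated terms for them, which is what removes the overlap.

Rebuild the pocket, recopying the corrected A and B before each NCS-restrained refinement. Difference peaks recur in all three subcells, so place waters by their hydrogen bonding. Then collapse to the real cell, with C and its solvent at 0.33, and refine once against the original data. Dock into and deposit that model.

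The supercell map flatters whatever you build, and the method has little track record, so check rotamers and the final R-free and difference map.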